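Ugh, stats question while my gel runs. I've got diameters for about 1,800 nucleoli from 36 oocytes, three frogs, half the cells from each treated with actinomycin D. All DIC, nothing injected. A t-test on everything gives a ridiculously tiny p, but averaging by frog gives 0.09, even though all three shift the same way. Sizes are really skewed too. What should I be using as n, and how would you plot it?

Your n is three frogs, each giving a paired comparison. The pooled t-test treats related nucleoli as independent, hence the tiny p.

- Log-transform the diameters, average per oocyte, then per treatment within each frog, and run a paired t-test. Check whether your 0.09 was paired, as pairing could help considerably.
- A mixed model also works, with oocyte nested in frog and the treatment effect varying by frog, but expect a similar answer.
- Make a SuperPlot on a log axis, with oocyte means as small dots colored by frog, and large frog means joined across treatments.

Report the fold change with its confidence interval. Three consistent shifts are encouraging, and if you need firmer evidence, decide on a few more frogs in advance. More nucleoli won't help much.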